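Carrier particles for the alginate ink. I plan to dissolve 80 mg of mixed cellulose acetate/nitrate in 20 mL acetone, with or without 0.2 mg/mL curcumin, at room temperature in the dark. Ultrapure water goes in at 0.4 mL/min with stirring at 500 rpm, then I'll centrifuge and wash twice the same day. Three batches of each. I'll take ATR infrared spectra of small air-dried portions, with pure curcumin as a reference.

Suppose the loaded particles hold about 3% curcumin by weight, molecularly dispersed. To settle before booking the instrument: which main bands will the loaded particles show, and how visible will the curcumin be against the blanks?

The nitrate band near 1650 cm⁻¹ will largely hide curcumin's 1627 band, and that near 1280 will bury its phenolic C–O stretch. Could processing strip those esters? Appreciable hydrolysis needs acid, base or prolonged heat, so hours in acetone and water at room temperature will leave them intact.

Loaded particles will therefore look almost identical to blanks, with nitrate at roughly 1650, 1280 and 840, acetate at 1745, 1370 and 1230, backbone C–O at 1050, and weak, broad O–H around 3450 cm⁻¹. At 3%, curcumin will be barely visible: at best a small band near 1510 and a shoulder near 1590–1600, clearest after normalizing and subtracting the blank.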